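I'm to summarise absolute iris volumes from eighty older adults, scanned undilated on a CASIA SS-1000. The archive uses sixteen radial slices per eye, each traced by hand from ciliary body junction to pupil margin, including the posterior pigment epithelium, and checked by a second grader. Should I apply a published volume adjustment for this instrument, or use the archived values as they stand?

These are volumes built from outlines with faint edges, so an adjustment is tempting. Software that follows weak contrast can stop short of the real boundary. With this instrument it routinely drops the iris root and pupil margin, probably through pigment shadowing and poor contrast with the lens, and loses about 3-3.5 µL.

But that shortfall requires an automatic outline to be the source of the number. Ours come from people who traced to the anatomical landmarks. Expert tracing has some uncertainty at the root, but it is the very standard that the adjustment is meant to reach.

Adding 3 µL would count the same tissue twice and inflate the irises by nearly a tenth. I'll use the archived values unchanged, report their mean and spread, and describe the tracing in the methods.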